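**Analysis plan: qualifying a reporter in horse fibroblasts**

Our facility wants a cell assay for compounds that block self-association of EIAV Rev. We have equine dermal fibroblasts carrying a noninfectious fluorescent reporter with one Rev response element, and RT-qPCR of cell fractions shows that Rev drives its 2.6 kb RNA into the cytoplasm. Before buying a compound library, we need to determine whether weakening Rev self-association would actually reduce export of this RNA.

**Benchmark mutants.** We will use two variants that reach the nucleus: full-length L95D with an SV40 nuclear localization signal (NLS) immediately before the stop codon, and E109K. Positions will be assigned by alignment. Ordinary L95D will not serve as a benchmark, since it loses nuclear localization together with multimerization. It would silence even a reporter that is insensitive to poor self-association, leading us to approve an assay blind to the compounds we want.

L95D-NLS supplies a severe multimerization defect, although incomplete relocalization lowers its activity even on short RNAs. E109K supplies normal localization with a milder defect, which may leave a dependent reporter unaffected.

**Transcript length.** Lengths will be recorded with retained introns included. Sensitivity to poor multimerization generally rises with length, but no threshold holds across response elements. We will therefore also build a version of about 5 kb with an identical protein product and the same single functional element, and qualify each version independently.

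**Validation.** Evidence for these mutants comes largely from overexpression in cultured cells and may not transfer to our fibroblasts. We will assess localization by immunofluorescence and self-association by co-immunoprecipitation of FLAG- and HA-tagged copies. Each mutant must retain activity on a short Rev-dependent transcript and show impairment on a long one. Inactivity on both will be treated as a probable general defect. Wild-type Rev-NLS will control for the fusion.

**Measurements.** Every transcript will be assayed without Rev and across matched doses of wild-type and mutant Rev. Cytoplasmic, nuclear and total RNA will be reported separately, because poor export can deplete total RNA and leave compartment ratios deceptively mild.

**Decision.** A reporter will qualify if its deficit relative to wild type clearly exceeds the short control's. A small decline with L95D-NLS alone will be inconclusive. If only the extended version qualifies, we will adopt it, noting that either length or added inhibitory elements could explain its sensitivity.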